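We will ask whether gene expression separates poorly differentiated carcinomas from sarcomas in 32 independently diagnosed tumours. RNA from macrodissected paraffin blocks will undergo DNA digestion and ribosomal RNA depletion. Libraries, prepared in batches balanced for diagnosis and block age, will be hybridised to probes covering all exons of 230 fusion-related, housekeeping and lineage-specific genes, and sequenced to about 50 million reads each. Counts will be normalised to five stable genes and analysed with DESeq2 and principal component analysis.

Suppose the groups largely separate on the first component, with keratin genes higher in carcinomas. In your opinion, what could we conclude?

Hybrid capture enriches transcripts unevenly, according to probe coverage, GC content and fragment length. However, the same probes are used for every tumour, so a gene's capture efficiency largely cancels when that gene is compared between samples. To create the separation, efficiency would have to vary with diagnosis and selectively favour keratins in carcinomas. Balancing batches and block age makes this unlikely, and any probe saturation would tend to shrink differences.

Residual normal epithelium could also contribute keratin RNA, but macrodissection limits this, and it is unlikely to explain a group-wide pattern that carcinoma cells themselves are expected to produce.

The reasonable conclusion is that expression of these panel genes largely distinguishes poorly differentiated carcinomas from sarcomas, with retained epithelial differentiation contributing to the main axis of variation. Because principal component analysis does not use the diagnoses, its agreement with them is meaningful, provided that genes were not first selected by the DESeq2 comparison. Overlapping cases merit review, since sarcomatoid carcinomas can lose keratins and synovial or epithelioid sarcomas can express them. The result supports the panel as a diagnostic aid, while accuracy for individual patients would need a fixed classifier tested on new tumours.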